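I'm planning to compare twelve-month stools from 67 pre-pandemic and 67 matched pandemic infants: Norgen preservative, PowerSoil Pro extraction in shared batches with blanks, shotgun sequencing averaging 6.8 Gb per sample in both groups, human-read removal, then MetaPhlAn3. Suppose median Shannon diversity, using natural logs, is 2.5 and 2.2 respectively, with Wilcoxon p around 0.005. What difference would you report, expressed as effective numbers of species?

MetaPhlAn3 turns marker-gene coverage into relative abundances, and Shannon diversity sums −p ln p over those species, so the common ones dominate. Exponentiating gives the number of equally abundant species that would produce the same diversity.

Could differences in depth matter? Your 6.8 Gb is roughly 45 million reads at 150 bases, so what drops in and out of detection will be very rare. A species at 0.01% contributes about 0.001, and even twenty of those add only about 0.02, against your gap of 0.3. Both groups also have the same average depth, so variation among samples has no reason to favour either. That won't explain the difference.

So exp(2.5) is about 12.2 and exp(2.2) is about 9.0. Exponentiation preserves order, which means these are the medians on the new scale and the Wilcoxon rank-sum p value is unchanged. I'd report a median of about 9 effective species in pandemic infants versus 12 before the pandemic, which is roughly three fewer, or 26% lower, with p around 0.005.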